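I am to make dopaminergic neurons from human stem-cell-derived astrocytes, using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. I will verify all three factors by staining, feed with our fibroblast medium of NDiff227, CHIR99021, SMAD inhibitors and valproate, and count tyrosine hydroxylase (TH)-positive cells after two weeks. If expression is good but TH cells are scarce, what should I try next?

My first thought would be failed delivery, but good expression would dispose of that.

What remains is a recipe handed from one starting material to another. Anything tested far from its preferred conditions looks less capable than it is. Enzymes that soften plant tissue show this well: an acid-loving one can barely mark a leaf in neutral buffer, yet macerate it at its own pH. My astrocytes could be similarly misplaced, and I might write them off as resistant to conversion.

Human glial progenitors reach about twelvefold higher TH efficiency in B27/Neurobasal without the cocktail, although fibroblasts benefit from CHIR99021. For astrocytes this is only a lead. I will therefore split independent batches between NDiff227 and B27/Neurobasal on day 3, giving each the full cocktail, no CHIR99021, or no cocktail. Growth factors and 2 µg/mL doxycycline stay in every well. If the medium is the obstacle, day 14 TH counts should rise in the simpler conditions.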